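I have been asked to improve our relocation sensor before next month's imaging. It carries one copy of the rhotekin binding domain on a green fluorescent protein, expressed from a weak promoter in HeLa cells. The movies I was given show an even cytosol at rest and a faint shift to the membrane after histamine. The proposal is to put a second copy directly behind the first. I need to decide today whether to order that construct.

Direct repeats would worry me with the Cdc42-binding CRIB from WASp, because two adjacent copies sit on the plasma membrane before stimulation, even under a weak promoter. For that domain I would separate the copies with the fluorescent protein or use a dimeric tag. Ours is the Rho-binding domain of rhotekin, however, and repeating it does strengthen the sensor. I will order the tandem as proposed. Then I will image low-expressing cells before and after histamine as usual, subtract background, and report cytosolic depletion as 100 × (1 − after/before).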